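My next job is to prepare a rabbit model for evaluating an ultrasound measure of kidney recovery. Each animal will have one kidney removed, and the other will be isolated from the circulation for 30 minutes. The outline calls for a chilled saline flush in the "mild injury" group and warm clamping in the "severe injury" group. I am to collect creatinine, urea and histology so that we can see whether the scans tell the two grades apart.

Those labels could be backward. In young male F344 rats with one kidney, cold saline flushing leaves more injury than clamping for the same half hour. The clamped kidneys are recovering around day 3, while the flushed ones still have extra necrosis and raised blood markers to about day 5. Opening and repairing the vessels may be partly responsible. If rabbits do likewise, an accurate scan would appear to rank our groups wrongly.

My best bet for a flush is histidine-tryptophan-ketoglutarate (HTK) solution at 4 °C. In those rats, it gives a lower urea rise than saline for the first three days after identical surgery. However, results differ between labs, and I am changing species, so I have to check this in our rabbits.

I'll start with five groups in one experiment: sham, clamp-only, vessel incision and repair without flushing, saline at 4 °C, and HTK at 4 °C. The repair group matters most, since it lets me separate the operation from the flush. All ischemic groups get 30 minutes, and both fluids go in at one pressure.

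Next I need numbers. A pilot will give me the day 1 difference, d, and standard deviation, s. About 16(s/d)² + 1 rabbits per group provides 80% power at a two-sided α of 0.05, and I'll add animals for losses.

I'll draw blood for creatinine and urea at baseline and on days 1, 3 and 5. Someone unaware of the groups will grade necrosis on days 3 and 5. I'll confirm that shams stay normal and see whether clamped animals are recovering by day 3. If repair alone and both flushes all look worse than clamping, our surgery needs attention. Saline stays only if it equals HTK and repair alone with tight confidence intervals.

I'll write cold HTK into the outline and assign severity grades from the measured injury.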